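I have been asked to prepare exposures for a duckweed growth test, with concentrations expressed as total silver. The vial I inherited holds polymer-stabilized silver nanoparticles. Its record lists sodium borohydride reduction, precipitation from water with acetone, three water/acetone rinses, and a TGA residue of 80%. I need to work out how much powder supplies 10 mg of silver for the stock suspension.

My first thought is 12.5 mg, but that assumes only silver survives the furnace. Where did the boron go? Spent borohydride becomes sodium borate, which is poorly soluble once acetone is added. Each rinse could have dissolved it and put it straight back into the pellet. Heating would merely dehydrate it, so all I know is that the powder holds at most 80% silver.

This matters because overstated concentrations would make the duckweed look more tolerant than it is. The salt could be around a fifth of the crystalline material, but support for that figure is slight, so I need a number for this vial.

I will digest a weighed portion in nitric acid and have silver measured by plasma emission. The powder needed is then 10 mg divided by the measured silver fraction.

If that fraction matches 0.80, the residue was a fair guide. If it is lower, I will request boron and sodium too. Should they turn up, I will dialyze against water and repeat the assay before exposing any plants.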